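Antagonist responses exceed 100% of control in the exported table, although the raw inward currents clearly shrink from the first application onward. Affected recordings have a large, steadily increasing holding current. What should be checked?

Check baseline subtraction first. If peaks are measured from zero or from one initial baseline, the growing holding current gets counted as response.

1. Measure one control and one late sweep by hand, each relative to the second before agonist arrives. If the export equals response plus holding current, reanalyze with a baseline for every sweep, sloped if necessary.

2. If that does not explain it, check that the search window finds the inward peak and that the ratio uses the correct controls as denominator.

3. Check clamp voltage and vehicle runs. Rising holding current usually means a deteriorating cell, so apply one leak cutoff throughout, such as 10 to 20% of the control response. If drift occurs only with drug, test it without agonist and on cells lacking the receptor.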